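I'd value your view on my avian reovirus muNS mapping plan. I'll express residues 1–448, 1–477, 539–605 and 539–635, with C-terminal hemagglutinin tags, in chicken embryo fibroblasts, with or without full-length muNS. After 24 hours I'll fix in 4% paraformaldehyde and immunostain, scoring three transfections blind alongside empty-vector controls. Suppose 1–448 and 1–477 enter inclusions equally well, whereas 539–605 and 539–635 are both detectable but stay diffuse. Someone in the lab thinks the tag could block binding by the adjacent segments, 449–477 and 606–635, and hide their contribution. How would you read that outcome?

Your signal depends on each fragment being made, keeping its tag, binding muNS and remaining visible after fixation. All four are detected, so failed expression is excluded. A clipped HA peptide is unlikely to explain the diffuse staining because it would be degraded or poorly retained. Poor antibody access to inclusions is also unlikely to hide the short fragments, since the same epitope is seen there on the longer ones.

Your colleague's concern enters at the binding step. To change the reading, HA would have to suppress nearly all binding by a neighbouring segment of about 30 residues, and it is only nine residues long and flexible. At 477, the native protein continues anyway, so the tag replaces a much larger neighbour. At 635, it does extend the natural terminus, which makes interference somewhat more conceivable, but that requires a contact dependent on the free end, and nothing in this outcome points to one.

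At scoring, efficient recruitment of 1–448 could leave little room to see extra affinity from 449–477, and a diffuse pool could conceal slight enrichment. That limits claims about weak contacts without altering which fragments are sufficient for recruitment.

I would take the result at face value, provided the recruitment depends on full-length muNS in your paired transfections. Residues 1–448 suffice, and 449–477 is unnecessary and adds nothing detectable. Residues 539–605 do not suffice, and adding 606–635 doesn't rescue them. Tag masking is an unlikely explanation, and I wouldn't rebuild the constructs for it. These segments could still contribute to assembly within intact muNS, which is a separate question.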